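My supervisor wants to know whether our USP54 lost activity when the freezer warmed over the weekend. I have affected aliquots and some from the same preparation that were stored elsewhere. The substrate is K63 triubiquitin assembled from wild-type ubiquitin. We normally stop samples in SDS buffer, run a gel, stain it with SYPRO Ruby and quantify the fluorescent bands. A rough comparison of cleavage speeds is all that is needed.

The fluorescence here comes from a stain applied after electrophoresis, so the working enzyme never meets a dye. I would be concerned if the chains carried FlAsH during digestion, because that label impairs USP54 and makes cleavage read low. These are ordinary untagged chains, and our normal assay is suitable. Nobody is asking which bond goes first, so I have no need for an end label either.

I will set up both enzyme stocks side by side at 300 nM, each with 3 µM triubiquitin in PBS and 5 mM DTT at room temperature. After a zero sample, I will take points between 1 and 60 minutes, moving them earlier if much of the substrate has already gone by the first one.

Using unsaturated scans, I will divide each triubiquitin band by its starting intensity and fit exp(−k_obs·t). The ratio of the two apparent rates tells me roughly how much activity survived. Lingering diubiquitin will not count as evidence of damage, since healthy USP54 also cuts that product more slowly.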